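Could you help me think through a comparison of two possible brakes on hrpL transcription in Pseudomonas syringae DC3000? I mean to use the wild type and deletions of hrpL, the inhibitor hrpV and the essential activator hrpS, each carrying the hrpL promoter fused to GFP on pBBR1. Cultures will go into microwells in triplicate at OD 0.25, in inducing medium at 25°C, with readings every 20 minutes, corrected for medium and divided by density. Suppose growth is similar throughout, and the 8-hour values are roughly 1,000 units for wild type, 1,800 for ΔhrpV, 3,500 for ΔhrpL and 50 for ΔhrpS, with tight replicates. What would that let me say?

The obvious reading is that both HrpV and HrpL restrain the hrpL promoter, and that losing HrpL releases it more. Deleting hrpV raises output 1.8-fold, while deleting hrpL raises it 3.5-fold, indicating negative feedback by HrpL on its own transcription. The fall to 5% of wild type in ΔhrpS shows that the signal depends on the proper activator, with little contribution from vector read-through or cell autofluorescence.

What could undo this is a reporter that behaves differently between strains for reasons unrelated to the promoter. For plasmid dosage to explain the result, the deletions would have to raise pBBR1 copy number roughly two- and three-and-a-half-fold. All four strains carry the same replicon in the same background, they grow alike, and neither regulator has an evident connection to plasmid replication. Extra promoter copies could dilute a limiting regulator, so the exact folds may differ at the chromosomal locus, but that would tend to weaken repression and is unlikely to invent it. GFP does accumulate, making the 8-hour value a sum of earlier activity. With the same protein, starting density and growth, however, maturation and dilution are shared, so more fluorescence per cell still means more expression over that period.

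The straightforward reading therefore holds. You can say that hrpL promoter activity requires HrpS and is negatively regulated by both HrpV and HrpL, with the hrpL deletion giving about twice the output of the hrpV deletion under these conditions. Because hrpV is itself in the HrpL regulon, the two brakes may overlap, and these values do not say whether HrpL acts directly. They do show that removing HrpV alone cannot reproduce the loss of HrpL, and that HrpL-dependent feedback is the stronger brake in this comparison.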